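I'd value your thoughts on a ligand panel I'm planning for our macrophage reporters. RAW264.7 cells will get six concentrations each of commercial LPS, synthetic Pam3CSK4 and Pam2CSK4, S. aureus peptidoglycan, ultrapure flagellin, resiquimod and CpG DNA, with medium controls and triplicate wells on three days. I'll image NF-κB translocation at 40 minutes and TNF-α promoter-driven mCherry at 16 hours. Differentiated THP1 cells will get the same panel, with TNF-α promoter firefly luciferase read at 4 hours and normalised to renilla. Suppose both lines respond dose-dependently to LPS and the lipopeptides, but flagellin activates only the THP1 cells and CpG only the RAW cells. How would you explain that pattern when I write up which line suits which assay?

Your shared LPS and lipopeptide responses show that both lines have working pathways from receptor to reporter, so the differences probably lie in ligand recognition. Flagellin needs TLR5, which RAW264.7 cells express poorly, while CpG needs endosomal TLR9, which is active in RAW cells but typically weak in differentiated THP1 cells.

I did consider trace endotoxin in the flagellin or CpG. However, both lines respond to LPS, so enough contamination to activate one should generally register in the other. Different LPS sensitivities might explain one selective response, but hardly two in opposite directions, especially with ultrapure flagellin and a synthetic oligonucleotide.

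The preparations matter more for receptor labels. Ordinary commercial LPS and peptidoglycan can carry TLR2-active lipoproteins, so avoid calling either receptor-specific, although this cannot explain your reciprocal pattern. CpG sequences also have species preferences, and a mouse-optimised one could accentuate the THP1 deficit, so name the oligonucleotide you used.

I would write that the pattern is consistent with different functional TLR repertoires in the two lines. Both suit LPS and TLR2 lipopeptide assays, THP1 is the choice for flagellin/TLR5, and RAW264.7 is the choice for CpG/TLR9, with the added benefit of single-cell NF-κB imaging. Present this as a property of these lines under your conditions, without generalising to mouse versus human macrophages. Receptor expression measurements would support the explanation, but your assay recommendations stand without them.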